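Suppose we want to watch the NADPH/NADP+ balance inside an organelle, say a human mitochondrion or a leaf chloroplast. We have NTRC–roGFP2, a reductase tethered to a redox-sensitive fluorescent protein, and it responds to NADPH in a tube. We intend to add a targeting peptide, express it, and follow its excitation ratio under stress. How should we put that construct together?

You might think any working sensor will go wherever its peptide directs it. Here, though, the tether matters. With a flexible 45-residue Gly/Ser/Ala linker, this sensor works in vitro and expresses in the cytosol, yet it fails to accumulate in either organelle. In HeLa cells you still get fluorescence, but it is cytosolic, so you would be measuring the wrong compartment. The chloroplast failure is known from experience at the bench.

Why? Import probably fails, presumably because of the linker's length, although the long and short linkers also differ in sequence, and that could be responsible.

Happily, we can fix it without settling that. A 30-residue version reaches both organelles and responds essentially the same to NADPH in vitro. With some other sensor, you would image two or three linker lengths using one vector and one peptide, and try shortening first if targeting failed.

For this sensor, join a standard targeting peptide, the reductase, the 30-residue linker and roGFP2. Then confirm overlap with a mitochondrial dye or chlorophyll before you interpret any ratio.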